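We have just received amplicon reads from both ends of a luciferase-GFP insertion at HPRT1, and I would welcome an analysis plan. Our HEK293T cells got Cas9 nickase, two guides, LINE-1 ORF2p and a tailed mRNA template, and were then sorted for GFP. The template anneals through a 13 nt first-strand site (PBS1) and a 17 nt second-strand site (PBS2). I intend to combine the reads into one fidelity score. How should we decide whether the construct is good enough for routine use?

Your two read sets come from different priming events. First, a genomic flap is meant to pair with PBS1 so that ORF2p can copy the RNA. The other flap then primes the second strand. Because ORF2p is drawn to poly(A) and tolerates mispairing, the first event seems able to occur on the tail, even when the flap isn't rich in T. The reporter still works. A combined score would blur an end that may be only half correct with one that may be over 95% correct.

Keep the sets apart, and calculate each junction's accuracy as its indel-free reads divided by its total quality-passing reads. Repeat this in independent experiments. Check that neither gel purification nor your software discarded 40–80 bp deletions or insertions of a few dozen bases, and remake the libraries if the bands were cut tightly.

Next, inspect the leading error alleles against the full transcript, tail included. Extra sequence matching the region from PBS1 to the tail points to tail priming, particularly alongside an A/T run or a repeated PBS1. Give deletions their own category, because they may arise differently.

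The most useful improvement will probably be to extend both binding sites to about 30 nt. Plan on something like four clean PBS1 reads in five, with a comparable insertion rate. At 50 nt, you risk losing efficiency. If tail-derived inserts remain the main error, try a somewhat longer PBS1. For other stubborn errors, change guides. Judge each candidate on both yield and junction quality.

Finally, reassess both ends of the revised construct, watching for lost payload next to PBS2, and obtain long reads across the entire insertion.

The mechanism is deduced from junction sequences and enzyme biochemistry, and the length guidance has little replication. HPRT1 could behave better or worse, so let your own counts decide.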